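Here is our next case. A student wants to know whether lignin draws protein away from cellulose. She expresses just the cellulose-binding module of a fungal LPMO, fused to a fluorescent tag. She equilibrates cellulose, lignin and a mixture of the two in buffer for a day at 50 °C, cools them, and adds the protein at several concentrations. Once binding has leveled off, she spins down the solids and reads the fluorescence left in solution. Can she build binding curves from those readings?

Some of you heard LPMO, lignin and a day in warm buffer, and you want her to start over. Think about when that instinct is justified. If an active LPMO is oxidizing cellulose with lignin as its only source of electrons, such a wait can cost you product, even with every drop retained. There you would combine fresh lignin, cellulose and enzyme at once. Not every lab sees the same thing, so you would also try held and fresh mixtures side by side.

Now look at what she put in the tube. It is only the binding module. It has no catalytic copper site to reduce, and she is measuring no oxidation. The lignin's ability to donate electrons plays no part in her question.

So yes, she proceeds with the ordinary depletion calculation. She converts fluorescence to free protein using standards made in the matching supernatant, since dissolved lignin can affect the signal. She subtracts free protein from total, divides by the mass of solid, and plots that against the free concentration. Her equilibration step can stay.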